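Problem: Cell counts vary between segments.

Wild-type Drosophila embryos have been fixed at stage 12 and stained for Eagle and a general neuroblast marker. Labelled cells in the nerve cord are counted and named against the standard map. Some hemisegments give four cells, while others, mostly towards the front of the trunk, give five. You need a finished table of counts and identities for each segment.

These counts arise because thoracic hemisegments have five Eagle-positive neuroblasts, while abdominal ones have four, including the NB6-4 glioblast. The extra cell, provisionally NB3-4, sits where the map puts NB3-3, so naming by position misleads. Co-stain for Msh and Engrailed, and set aside the two Engrailed-positive cells. Of the remainder, call the Msh-negative cell NB3-3, its Msh-positive medial neighbour NB3-4, and the Msh-positive anterolateral cell NB2-4. Check markers before discarding any fifth cell. How reliably all five show up is not established, so estimate this by hand in your embryos.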